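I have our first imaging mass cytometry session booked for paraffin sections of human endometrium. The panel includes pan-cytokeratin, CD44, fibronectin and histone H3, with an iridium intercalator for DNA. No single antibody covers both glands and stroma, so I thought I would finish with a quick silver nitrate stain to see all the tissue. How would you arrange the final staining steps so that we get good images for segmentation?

Iridium images record the metal wherever it lands, whether or not it is bound to DNA. Adding silver nitrate, even at 10 µM, can leave flakes of both metals that pass for nuclei and remain after you discard the silver data. I would therefore drop that stain.

1. Wash off the antibodies with two changes of Tris-buffered saline.
2. Give the intercalator ten minutes, followed by one five-minute buffer wash.
3. Dip briefly in doubly distilled water and leave overnight at room temperature to dry.
4. After acquisition, transform pan-cytokeratin, CD44 and fibronectin with (intensity − low)/(high − low), using each channel's 0.5th and 99.5th percentiles as low and high.
5. Clip to between zero and one and average the well-stained channels. Together they should cover glands and stroma.
6. Confirm that iridium matches histone H3, then segment using iridium and the composite.

The flaking is a practical observation with no established mechanism or fix. If you must have silver, compare spare sections given each stain alone and both, rinsing with water before roughly 10 µM silver. Proceed only if there are no flakes and the nuclear pattern is unchanged.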